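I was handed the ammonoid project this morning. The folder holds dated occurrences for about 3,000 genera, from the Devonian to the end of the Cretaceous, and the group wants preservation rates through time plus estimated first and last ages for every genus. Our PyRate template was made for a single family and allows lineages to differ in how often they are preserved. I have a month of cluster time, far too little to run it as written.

I need Gibbs sampling to finish on time. My first thought was to change only the sampler, but that would carry over -mG, the template's Gamma heterogeneity setting. With this many genera, that pairing can leave chains looking converged when they are not. I could get ten tidy traces and widely different preservation curves, and if I opened only one I would never know.

Could I just run longer? Proper mixing might take far more than my month. Could I average the runs? That would make a sampling failure look like uncertainty in the ages. Nor is there a known correction to apply.

So -mG comes out. Gibbs should then reproduce Metropolis-Hastings almost exactly, and I will check that on one superfamily by plotting rates and times against the one-to-one line. For the full set, I will run ten age-randomised replicates until all effective sample sizes exceed 200, then overlay their preservation curves before pooling. I must also tell the group that this assumes ammonoids living at the same time were equally preservable.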